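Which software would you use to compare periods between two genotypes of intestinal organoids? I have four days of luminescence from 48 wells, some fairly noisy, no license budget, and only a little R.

I'd use BioDare2, which is free, runs in a browser and needs no coding. Its FFT-NLLS method copes reasonably with short, noisy recordings and gives a period and error estimate for each well. Check its data-sharing terms before uploading unpublished work.

1. Export a spreadsheet with time in hours in the first column and one column per well. Keep a record of each well's genotype, organoid line and experiment.
2. Inspect the raw traces for dried wells and sudden jumps. Exclude the first 12 to 24 hours, which mostly reflect synchronization, keeping at least three days and the same window throughout.
3. Apply baseline detrending and run FFT-NLLS with a period range of about 18 to 34 hours. Avoid heavy smoothing, which can make noise look rhythmic.
4. Check the fits by eye and apply an exclusion rule chosen before comparing genotypes. A relative amplitude error above about 0.5 is a reasonable cutoff. Report how many wells fail in each group, since weaker rhythms may be part of the phenotype.
5. Repeat with MESA, also in BioDare2. It works on a different principle, so agreement is reassuring. If cycles are shallow or change shape, even the direction of a difference may depend on the method. In that case, also time peaks, troughs, and rising and falling baseline crossings in a spreadsheet, using detrended traces smoothed over three hours. Compare genotypes separately for each, and call the difference unresolved if they contradict one another or the fit.
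6. Export the periods and average the wells for each independent line or animal. Compare those averages with Welch's test, using t.test(period ~ genotype, data = d) in R, and plot them with the difference in hours and its 95% confidence interval.

If the data must stay on your computer, or the period seems to drift, pyBOAT is a free wavelet tool with a graphical interface, although edge effects are substantial over four days. If you want a repeatable R script, circacompare can fit damping and period differences, but takes more setup. I'd skip JTK_CYCLE, which is better at detecting rhythms than measuring their period.

With only three usable cycles, treat differences under about an hour cautiously. If all 48 wells come from one line per genotype on one plate, they are technical replicates, so repeat the run at least twice, ideally with additional lines and five or six days of recording.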